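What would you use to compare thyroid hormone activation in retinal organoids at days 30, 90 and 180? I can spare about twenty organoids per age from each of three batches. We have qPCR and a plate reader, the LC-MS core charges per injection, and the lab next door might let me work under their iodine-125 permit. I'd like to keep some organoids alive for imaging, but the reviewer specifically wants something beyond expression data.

I'd incubate live organoids with carbon-13-labeled T4 and measure labeled T3 and reverse T3 in the medium by LC-MS. That shows net release of the products and leaves the organoids available for imaging.

For each age and batch, use three pools of five, leaving five spare. Wash into defined, low-albumin medium without serum or T3 for 24 hours, remembering that standard B27 contains T3. Then add about 20 nM labeled T4 in 300 to 500 µL for 24 hours. Include cell-free wells to reveal T3 contaminating the substrate, and have the core use internal standards with different masses from your products.

That makes 27 injections, or roughly 45 with standards and blanks. Freeze three spares per age and batch for sonicates and pilot the rest first, moving toward 100 nM or 48 hours if the signal is weak. Normalize to DNA or protein from sibling organoids, and treat batch as your replicate. Run DIO2 and DIO3 qPCR alongside, since low T3 at day 30 could reflect rapid inactivation. Precursor-rich tissue may also retain the T3 it makes, though that is uncertain in retina, so check a sonicate before calling any age inactive.

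If T3 is undetectable, or the reviewer wants enzyme activity specifically, use iodine-125 release from labeled T4 in sonicates from all three ages, with about 1 nM T4, 20 mM DTT, 1 mM PTU and at least 10 nM unlabeled T3 to compete for DIO3. It is more sensitive and doesn't depend on T3 export, but consumes tissue and needs radiation safety approval. I'd skip T3 ELISAs, because T4 cross-reactivity can rival your signal.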